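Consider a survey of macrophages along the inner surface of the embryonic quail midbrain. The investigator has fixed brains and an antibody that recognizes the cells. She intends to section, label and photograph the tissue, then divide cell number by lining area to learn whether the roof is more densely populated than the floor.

In any region, observed count equals original count, minus cells detached, plus cells redeposited. Macrophages facing an open cavity lack support, so both processing terms can be substantial, even on slide-mounted cryosections. Because they vary locally, no single multiplier recovers the original. We must shrink them physically, by immobilizing cells between cutting and staining. Hence, embed the closed brain in agarose, vibratome at approximately 500 µm, and immediately enclose each slice in agarose again. Label within that casing and count at interior depths. This reasoning extrapolates from limited mouse evidence, so examine quail pilots for denuded areas and stray clusters.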